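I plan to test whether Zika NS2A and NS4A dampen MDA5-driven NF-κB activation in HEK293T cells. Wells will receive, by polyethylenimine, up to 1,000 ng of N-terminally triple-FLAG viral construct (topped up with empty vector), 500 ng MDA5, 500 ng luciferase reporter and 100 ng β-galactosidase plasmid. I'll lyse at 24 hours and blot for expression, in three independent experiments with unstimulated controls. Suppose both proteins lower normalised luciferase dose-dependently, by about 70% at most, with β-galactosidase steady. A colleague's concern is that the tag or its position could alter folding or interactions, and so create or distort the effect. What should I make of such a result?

Let's start with what tagging assumes. It is safest on soluble proteins with a free, functionally unimportant end, whereas we have two small membrane proteins normally cut from a polyprotein. NS4A's N-terminus faces the cytosol, where FLAG should be tolerated, although it adjoins an amphipathic helix. NS2A's normally arises in the ER lumen, so its topology is less assured, and a blot cannot confirm it.

Could that create our result? The same short tag would have to give two different proteins an inhibitory activity, when tags more often do nothing or weaken function. It could shift potency, especially for NS2A, but is unlikely to manufacture 70% suppression.

We might also suspect competition for expression or toxicity from overloaded membranes. However, total DNA is constant and β-galactosidase is steady, which argues against a general effect of that size. We can check that MDA5 holds steady on the blots.

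We should read this as dose-dependent dampening of MDA5-driven NF-κB reporter activity by both overexpressed proteins. Untagged versions, ideally with a leader for NS2A, would be useful confirmation, but the tag concern does not overturn the finding. We would not yet know the step targeted or the size of the effect during infection.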